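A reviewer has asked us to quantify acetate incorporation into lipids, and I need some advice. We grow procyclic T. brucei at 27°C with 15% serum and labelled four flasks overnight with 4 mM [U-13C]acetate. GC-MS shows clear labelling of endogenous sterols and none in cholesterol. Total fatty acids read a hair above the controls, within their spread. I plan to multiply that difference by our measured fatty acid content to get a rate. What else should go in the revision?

Please drop that multiplication, since it would only scale up noise. Report the enrichment as below detection, and multiply your detection limit by pool carbon to give an upper bound.

Your fatty acids may well receive as much acetate as your sterols. Their pool is typically five to ten times larger, and serum helps fill it, so the same input produces much less enrichment above natural 13C. Divide an independent estimate of tracer carbon by pool carbon. If the answer is near your control spread, use radiocarbon, which has almost no background.

Give about 10^8 cells 10 µCi of [1-14C]acetate in 5 ml with 4 mM acetate for 16 hours, leaving glucose, threonine and leucine unchanged. Heat the extracted lipids for an hour at 80°C in 40:1 methanol and sulfuric acid. Resolve methyl esters and sterols on a thin-layer plate, divide their dpm by the medium's dpm per nmol of acetate, and normalise to hours and cells.

Present this as retained acetate beside your upper bound and individual sterol profiles. Call dilution the likely explanation, since the evidence is indirect. Delipidated serum could help you test it.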